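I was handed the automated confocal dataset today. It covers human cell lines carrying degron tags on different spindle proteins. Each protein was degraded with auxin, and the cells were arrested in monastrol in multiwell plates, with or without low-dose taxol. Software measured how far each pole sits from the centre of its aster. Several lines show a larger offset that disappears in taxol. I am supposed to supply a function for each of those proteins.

My first impulse is to label them all growth suppressors. But the offset is just aster asymmetry measured by machine, and that can also appear, and respond to taxol, when an assembly factor is removed. Degrons and automated scoring make the phenotype cleaner without telling me its direction. For now, I'll write "affects spindle microtubule dynamics, direction unknown".

What would let me finish the column? I need plates with and without auxin, chilled on ice for an hour, then fixed before and at intervals after rewarming. The confocal can collect z-stacks for prometaphase spindle volumes. Sluggish recovery would suggest an assembly factor, and the unwarmed plate will expose any head start from leftover polymer.

I also need purified candidates. I'll look for promotion where tubulin alone cannot assemble and inhibition where it can, verifying filaments microscopically. I'll name a function only where cells and biochemistry match, and leave speed claims until we have mitotic EB3 movies.

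My worry rests on little evidence, and findings elsewhere are inconsistent. Comparing these follow-ups with the offsets will show whether it applies to our lines.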